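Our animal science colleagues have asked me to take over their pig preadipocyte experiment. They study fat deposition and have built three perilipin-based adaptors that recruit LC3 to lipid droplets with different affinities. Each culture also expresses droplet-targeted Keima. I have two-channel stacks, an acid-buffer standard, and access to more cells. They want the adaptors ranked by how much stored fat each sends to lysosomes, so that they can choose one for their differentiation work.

The best adaptor could look mediocre if I simply count acidic droplets. Packing lysosomes with fat can raise their pH, so detection may be poorest where delivery is greatest. The acid standard only shows that Keima responds when acid is supplied.

What I need most is a measure of location that ignores pH. For each adaptor, I'll image tagged LAMP1 and a neutral lipid dye in their own channels and identify droplets wrapped in all three dimensions. Requiring LysoTracker would bring the same bias back.

My reference will be an expression-matched adaptor with LC3 binding disabled, since perilipin domains can promote storage themselves. I'll draw masks on the summed Keima channels and take background-corrected I560/I440. The 99th percentile of droplet ratios in neutralized cells gives me one starting threshold for everything, and I'll show whole histograms to preserve small shifts.

Each culture then gets its own three numbers: the share of wrapped droplets passing the threshold, s, the share of free ones passing, b, and the overall share, p. I'll estimate the lysosomal fraction as (p − b)/(s − b), switching to direct enclosure counts when the denominator gets small. Without enclosure data, I can claim only acidification.

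To compare acidity around wrapped droplets, I'll calibrate from pH 4.5 to 7.5, with no brightness adjustment that presumes pH 4.5. Starving the cells is no shortcut, as it drives both autophagy and acidification.

Export could also scramble the ranking. After roughly six hours in serum-free medium, I'll measure cellular and released triglyceride, alongside LAMP1 on unpermeabilized cells. Extra secretion through lysosomes should disappear upon deleting TRPML1 or SYT7. If there is export, my images rank only what remains inside.

The supporting evidence is largely from engineered cell lines and uncalibrated dyes, and may not carry over to pig cells or their basal lipophagy. Uniformly high s would let me return to plain thresholding.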